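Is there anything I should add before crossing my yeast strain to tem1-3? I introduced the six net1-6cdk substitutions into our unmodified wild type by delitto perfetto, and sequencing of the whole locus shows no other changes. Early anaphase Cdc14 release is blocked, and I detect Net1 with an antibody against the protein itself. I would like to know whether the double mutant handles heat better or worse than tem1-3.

The usual approach is to cross the available strain, which can mislead if its allele is tagged. With TEV-9Myc, net1-6cdk reportedly worsens mitotic exit mutants that it otherwise suppresses, though the evidence is partly unpublished. Such strains need rebuilding, since a tagged wild type misses effects requiring both changes.

Yours contains only the substitutions, so cross it as planned. Germinate at 23°C, genotype the spores, and spot tenfold dilutions of several doubles alongside single-mutant siblings. Bracket the tem1-3 growth limit so that a shift in either direction shows.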